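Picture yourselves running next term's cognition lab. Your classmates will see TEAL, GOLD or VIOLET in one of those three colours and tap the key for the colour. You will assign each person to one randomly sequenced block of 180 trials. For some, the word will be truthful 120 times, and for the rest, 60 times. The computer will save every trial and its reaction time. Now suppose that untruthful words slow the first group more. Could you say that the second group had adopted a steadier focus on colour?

Think about how those sequences get built. When words are usually truthful, a truthful TEAL tends to follow an earlier truthful TEAL, needing the same key. An untruthful TEAL rarely needs its previous key. Those repeats are fast, so interference swells. In your second group, repeats fall evenly across both trial types.

In the first block of a three-colour keypress Stroop task, correcting for this wipes out the group difference. Correcting for whether the preceding trial was congruent gets you only about halfway. The picture varies from lab to lab, so test it yourselves.

Before cleaning the data, find each word's most recent showing, however distant. Score +0.5 if it demanded today's key, meaning the one on the current trial, and −0.5 otherwise. Remove first showings and trials with a mistake now, one trial back or at that showing. Fit a multilevel `congruency * group` model with and without your score, using the same trials. Then add previous-trial response repetition and split the score by lags of 1, 2, and 3 or more.

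A student asks, "How much can we trust that, and what if the difference stays?"

Don't carry the result over to bigger word sets or long training without repeating the comparison. If your difference barely shifts, present both models and keep the original estimate. If only part stays, report it, and next time add words that are equally truthful for both groups to separate control from learned pairings.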